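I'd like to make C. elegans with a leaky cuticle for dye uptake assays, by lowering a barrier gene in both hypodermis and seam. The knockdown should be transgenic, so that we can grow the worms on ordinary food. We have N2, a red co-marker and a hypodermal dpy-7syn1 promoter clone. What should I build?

You have two tissues to reach and a driver for one. That invites relying on transport to finish the job, yet a signal that is mobile in principle can fail to affect even adjacent cells. Your seam could go on making its share of the barrier, and weak dye uptake would then understate the gene's importance.

Even with systemic RNAi intact, a dpy-7 hairpin, apparently using your variant, can silence hypodermal GFP without noticeably affecting the seam. This is unexplained, and experience of spread varies among labs, so test it.

Build two intron-spaced hairpins. Keep dpy-7syn1 for the hypodermis, since the native promoter's weak activity in dividing seam cells offers neither specificity nor dependable coverage. For the seam, use the first srf-3 intron fused to a minimal pes-10 promoter. Try GFP versions singly and together against reporters in both tissues, at exposures set on non-carriers, and look for both signals to fall with the pair.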